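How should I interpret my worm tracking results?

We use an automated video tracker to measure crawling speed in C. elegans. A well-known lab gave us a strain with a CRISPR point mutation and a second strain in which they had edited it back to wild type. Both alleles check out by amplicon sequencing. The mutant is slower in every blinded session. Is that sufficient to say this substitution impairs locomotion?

Get whole-genome sequences for the two populations you actually tracked, adding the original parent if possible. The edited-back strain is a valid control only if it shares the mutant's background, and an amplicon cannot establish that. Founding lines from single worms can fix unrelated mutations, maintenance adds more, and even excellent labs confuse plates. Blinding and repetition leave all of that in place.

Align both datasets to the same assembly. Verify the edit, call small and structural variants, and note poorly resolved regions. Annotate coding consequences and calculate each variant's frequency as supporting reads divided by depth. Now look for variants present in only one strain, since those they share cannot alone explain the speed gap.

If the substitution is all that separates them, make your claim. If not, rederive and resequence the pair, or test whether independently made mutants are also slow while several strains with the normal allele are not. Many background variants do nothing detectable, so finding some doesn't disprove your idea. Pending that work, report the speeds and acknowledge that you verified just one locus.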